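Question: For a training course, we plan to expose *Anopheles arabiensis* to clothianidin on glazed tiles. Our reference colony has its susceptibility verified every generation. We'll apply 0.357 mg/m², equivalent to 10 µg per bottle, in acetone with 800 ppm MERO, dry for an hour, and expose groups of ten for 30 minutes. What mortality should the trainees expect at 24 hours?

Best answer: People often fear that resistance has crept into a reference colony, but your routine verification covers that. The uncertain step is predicting the result on one surface from a dose meant for another, when the active ingredient needs assistance to work. Your calculation says how much is present. For an assisted compound, that can be a poor guide to how much effect it has.

Bottle-to-tile conversion by area is roughly right for insecticides dissolved in acetone alone. In *Anopheles stephensi*, however, those requiring MERO can be around 10 to 200 times less potent on tiles, and your recipe would be expected to kill almost none. No explanation is established, and the evidence is thin, so for *arabiensis* this is a suspicion. Still, I would prepare for most of them surviving, and for trainees wrongly calling the colony resistant.

Check before the course by running tiles beside standard bottles. Decide on MERO first, since its concentration matters far more to clothianidin on tiles. Begin with 2000 ppm, provided that your mosquitoes survive MERO-only controls. That change alone will probably leave most alive at your intended dose, so also run a fivefold series from 500 to about 0.006 mg/m². Look for half-kill somewhere around 1 mg/m², but keep the whole range, as your species may differ. Then give the trainees a dose that kills nearly all of the colony on independently coated batches, using the same diluent and timings.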